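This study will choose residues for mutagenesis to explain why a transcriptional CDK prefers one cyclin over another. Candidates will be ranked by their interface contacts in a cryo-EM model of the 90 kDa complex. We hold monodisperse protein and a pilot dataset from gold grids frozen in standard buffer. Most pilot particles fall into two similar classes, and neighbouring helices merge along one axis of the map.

Contacts will be ranked only after angular coverage is shown to be adequate. The pilot suggests preferred orientation, whose smearing could misplace side chains and send us after the wrong residues. More movies would mostly repeat those views, and tilting would restore only some of the others.

**Sample.** We will refreeze at 0.4 mg/mL with 200 µM of a 21-residue, lysine-rich cryo-EM additive peptide resembling the cyclin B1 amino terminus, added on ice. Because support for this additive is limited, matched grids will omit it.

**Decision point.** At least 500 movies per condition will undergo live 2D classification and 3D refinement. We will compare angular distributions and directional resolution, and accept only grids giving broad coverage without streaking. Failing that, we will consider deleting flexible domains, followed by detergent or tilting.

**Modelling.** We will budget tens of thousands of movies at 300 kV, aiming for about 2.5 Å. Unexplained density will be assessed as possible additive, especially in substrate-binding grooves. Only interface residues with clearly resolved side chains will enter the ranking.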